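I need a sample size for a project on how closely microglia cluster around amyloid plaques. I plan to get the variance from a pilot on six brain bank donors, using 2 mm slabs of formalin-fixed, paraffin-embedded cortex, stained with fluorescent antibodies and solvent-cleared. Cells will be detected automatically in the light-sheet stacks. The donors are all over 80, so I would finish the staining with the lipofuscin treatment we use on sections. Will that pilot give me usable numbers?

If that treatment is copper sulfate, move it first. In thick, solvent-cleared archival human samples, copper after staining suppresses antibody signal, and missed microglia would distort your variance. Copper before staining keeps the signal while removing most autofluorescence. Soak bleached slabs for three hours in 10 mM copper sulfate, 50 mM ammonium acetate, pH 5, and wash through to the next day before staining. Because findings vary among labs, try both orders and an untreated control on leftover cortex. If early copper shows cells best, as expected, run all six donors that way and calculate from those data.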